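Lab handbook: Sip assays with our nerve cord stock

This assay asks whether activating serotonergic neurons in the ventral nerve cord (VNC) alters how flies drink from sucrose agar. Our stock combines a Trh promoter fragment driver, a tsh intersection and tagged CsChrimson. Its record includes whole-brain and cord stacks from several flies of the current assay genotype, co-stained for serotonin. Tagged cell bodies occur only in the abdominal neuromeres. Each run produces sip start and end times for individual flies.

1. Describe the manipulation as VNC activation and cite the stock images. A broader description is needed when an intersection retains brain cells, such as the lateral subesophageal and posterior lateral protocerebral neurons that the Trh-Gal4 flip-out can label. This genotype has none, so the standard interpretation applies.
2. Prepare fed flies and flies starved for about 24 hours, because hunger can determine whether an effect appears.
3. Titrate the light and deliver two seconds on food contact. This limits slowing of locomotion before the fly reaches the agar.
4. Include unlit siblings and illuminated genetic controls to account for genotype and light, respectively.
5. Summarize sip duration and inter-sip interval separately for each fly, since they can change independently.
6. Match the effect size to the distribution. Use Cohen's d (mean difference/pooled standard deviation) for near-normal data, and otherwise Cliff's delta, P(test > control) − P(test < control).
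7. Attribute changes that hold against both controls to activation of the labeled VNC neurons. State sex, food and hunger state, because the result applies to those conditions.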